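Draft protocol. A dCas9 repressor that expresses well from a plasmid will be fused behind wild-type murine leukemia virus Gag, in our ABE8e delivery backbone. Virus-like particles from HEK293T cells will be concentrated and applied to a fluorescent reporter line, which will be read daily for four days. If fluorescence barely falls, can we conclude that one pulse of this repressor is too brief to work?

Comments. That inference assumes a substantial pulse, yet the evidence for expression comes from the unfused protein. Once a protein is attached to a carrier, its production also depends on how the carrier is encoded. Too little repressor could then be mistaken for too short an exposure.

With the base editor AncBE4max, native Gag codons limit packaging despite good expression of the editor alone, and humanizing them about doubles the cargo. For a repressor this is only a suspicion, which you can check.

1. Build a second fusion with human-optimized Gag codons and identical amino acids, keeping the helper unchanged.
2. Prepare both together, and measure Cas9 and p30 capsid by ELISA.
3. Compare repression across matched particle doses.
4. If loading and repression both improve, conclude that supply was limiting. Until then, attribute a weak result only to this formulation.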